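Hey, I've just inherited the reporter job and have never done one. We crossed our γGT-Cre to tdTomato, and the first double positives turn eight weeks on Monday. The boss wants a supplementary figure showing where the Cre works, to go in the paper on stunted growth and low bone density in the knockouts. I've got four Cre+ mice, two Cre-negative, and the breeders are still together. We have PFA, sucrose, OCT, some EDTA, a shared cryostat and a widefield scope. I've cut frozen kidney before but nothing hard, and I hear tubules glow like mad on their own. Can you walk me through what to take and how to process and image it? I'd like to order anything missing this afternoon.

Image native tdTomato in frozen sections, as it usually far outshines tubule autofluorescence. From all six mice, take kidney, femur, tibia, lumbosacral spine with the cord inside and tail vertebrae, plus liver, gut, pituitary and thyroid with parathyroids, since the figure must address Cre activity elsewhere that could affect growth. Give the spine its own panel, because γGT-Cre can recombine there while long bones stay negative. Which cells is uncertain, so score vertebrae and cord separately. If either is labeled, check whether those cells express your gene and have the knockouts' spines and tails radiographed, since malformations could affect body length and whole-body density.

Perfuse with PBS then 4% PFA. Postfix at 4°C in the dark, about four hours for soft tissue and 24 for cleaned bones. Decalcify in 10 to 14% EDTA, pH 7.4, rocking at 4°C for one to two weeks until pliable, changing it every two days. Avoid acid decalcifiers and paraffin, which destroy fluorescence. Sink everything in 30% sucrose, embed in OCT and cut at 10 µm, taking bones lengthwise through the growth plate.

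Counterstain with DAPI and add fluorescein LTL to mark proximal tubules. Set exposure on Cre-positive kidney, then take longer exposures of other tissues to catch weak labeling, always with matched Cre-negative images. Those controls should ideally carry the reporter, to reveal leakiness. Autofluorescence generally shows in green too, so check an unstained section.

Today, order LTL, DAPI, aqueous antifade mountant, adhesive slides, fresh blades and more EDTA. Add cryofilm tape in case bone sections tear. Keep the breeders going for a litter at one to two weeks old, which shows whether Cre acts early and cuts much more easily. If the spine is labeled, collect embryos too, to see when it starts.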